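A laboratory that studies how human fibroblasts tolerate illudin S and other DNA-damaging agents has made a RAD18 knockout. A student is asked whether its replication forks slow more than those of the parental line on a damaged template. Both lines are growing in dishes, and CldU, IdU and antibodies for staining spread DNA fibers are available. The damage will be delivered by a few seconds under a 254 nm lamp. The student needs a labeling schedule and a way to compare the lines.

The schedule depends on when the lesions appear. Illudin S must be activated in the cell, and its effect on replication develops for hours after washout. With that drug, an immediate second label can make a defective mutant look normal, so one labels with CldU before treatment and waits about three hours after washout before adding IdU.

Here the damage comes from ultraviolet light. DNA absorbs it directly, and the photoproducts are present when the lamp goes off. The usual consecutive pulses are therefore correct.

1. Label both lines with 25 µM CldU for 30 minutes. This records fork progress before damage.
2. Rinse with warm PBS and remove the liquid, so that medium does not shield the cells.
3. Irradiate with the lids off, giving both lines the same measured dose. Handle a mock dish of each line identically with the lamp off.
4. Immediately add warm medium containing 250 µM IdU, and incubate for 30 minutes.
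5. Wash with cold PBS and harvest. Lyse the cells on slides, spread and fix the DNA, denature it, and stain both labels.
6. Select well-separated fibers on which a CldU track runs directly into an IdU track, and measure both segments.
7. Divide IdU length by CldU length for each fiber. Compare the distributions between lines and treatments, and repeat with independent cultures.

Because the pulses are equally long, mock ratios should lie near one. A ratio that falls further after irradiation in the knockout than in the parent indicates that RAD18 helps forks advance on damaged DNA.

An unlabeled wait would only weaken this experiment. Forks would travel, terminate and start unseen, and each fork would no longer supply its own undamaged baseline.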